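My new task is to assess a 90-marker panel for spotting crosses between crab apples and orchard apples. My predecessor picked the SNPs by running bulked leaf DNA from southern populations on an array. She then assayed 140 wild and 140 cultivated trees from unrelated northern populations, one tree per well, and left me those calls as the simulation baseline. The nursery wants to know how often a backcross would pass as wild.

The bulks made me pause, since array frequencies from mixed DNA can make populations look too distinct and so overstate simulated power. That requires the bulk estimates to feed the simulation, though. Here they only nominated markers. My baseline comes from separately genotyped trees, in populations that had no role in that choice. Nudging those frequencies together would simply undersell the panel. I'll count alleles in the northern calls, generate each hybrid class, run the classifier and tell the nursery what proportion of backcrosses it labels wild.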